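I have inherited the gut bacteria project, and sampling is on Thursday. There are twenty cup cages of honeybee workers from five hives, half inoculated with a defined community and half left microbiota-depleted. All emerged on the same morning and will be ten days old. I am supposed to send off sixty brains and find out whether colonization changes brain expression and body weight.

A quick comparison could credit bacteria with differences that come from maturation. Even in darkness, some of these bees will already be forager-like, and their share varies by cage. If I happen to catch more among the depleted bees, that group will look lighter and transcriptionally distinct. State can involve roughly ten times as many brain genes as microbiota does.

So the brains must wait in the freezer until I know what each bee is. I'll randomly take ten per cage, plus nurses and pollen foragers from our hives. I'll weigh bodies and guts, score hypopharyngeal glands blind, and keep the gutted carcasses unwashed at −80°C.

Ten minutes in hexane, followed by gas chromatography–mass spectrometry, will give me cuticular hydrocarbon proportions. I'll cluster those and let the hive bees label the clusters, expecting lower weights and smaller glands on the forager side.

Does colonization itself shift state? A binomial mixed model, with cage nested in hive, will test that. If so, I'll pick randomly and report results with and without adjustment. Otherwise, I'll balance states across treatments and keep state in the expression model.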